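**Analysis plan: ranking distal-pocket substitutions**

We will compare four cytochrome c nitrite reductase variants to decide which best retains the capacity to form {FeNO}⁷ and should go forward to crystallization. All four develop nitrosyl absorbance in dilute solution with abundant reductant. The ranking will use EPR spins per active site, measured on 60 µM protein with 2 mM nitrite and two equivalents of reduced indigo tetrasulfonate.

The usual choice, freezing everything shortly after mixing, would confound capacity with slow formation and with NO loss once reductant runs out. We will therefore reduce anaerobically for 30 minutes, add 30 equivalents of the NO donor diethylamine NONOate, and keep samples capped for another hour before freezing. Excess NO reverses dissociation and can double or triple occupancy. The wait accommodates sluggish reduction, probably driven by proximal ligand departure. Because these times are not established optima, we will confirm each variant's heme absorbance plateau before ranking spin counts.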